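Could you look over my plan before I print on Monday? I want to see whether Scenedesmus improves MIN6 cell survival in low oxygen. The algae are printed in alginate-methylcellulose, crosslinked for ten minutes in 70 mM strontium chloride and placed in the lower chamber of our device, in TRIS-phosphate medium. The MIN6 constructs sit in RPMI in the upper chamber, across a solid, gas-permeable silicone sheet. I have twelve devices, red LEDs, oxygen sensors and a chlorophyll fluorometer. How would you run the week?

Go ahead with the transfer as written. Freshly crosslinked Scenedesmus needs a five-minute stop in algal medium when it is headed for RPMI-based medium, where direct entry can slowly kill it. Your silicone keeps the liquids apart, so the algae stay in TRIS-phosphate all week and need no extra soak.

Drain the strontium and load six devices with algal prints and six with cell-free gels, all under identical red light. Track upper-chamber oxygen and algal photosynthetic yield on days one, four and seven, then compare MIN6 survival by live/dead staining.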